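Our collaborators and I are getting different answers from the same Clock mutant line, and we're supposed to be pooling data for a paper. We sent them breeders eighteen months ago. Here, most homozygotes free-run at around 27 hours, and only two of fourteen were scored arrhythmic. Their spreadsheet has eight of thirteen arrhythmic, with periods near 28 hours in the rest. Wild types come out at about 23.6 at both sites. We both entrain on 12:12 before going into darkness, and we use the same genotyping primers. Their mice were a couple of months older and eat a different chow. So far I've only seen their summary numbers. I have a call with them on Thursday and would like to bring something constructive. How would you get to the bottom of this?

My first suspicion is that you are scoring different stretches of the records, or scoring them differently. Clock homozygotes often run at 27 to 28 hours before losing rhythmicity over weeks in darkness, so a longer recording or stricter threshold could produce this gap. Robust wild types would agree either way. Also, two of fourteen versus eight of thirteen is a difference that a few borderline calls could substantially shrink.

Before Thursday, propose swapping raw files and having both labs score all 27 mutants blind. Use the same early and late windows, say days 4 to 15 and 16 to 27 of darkness if available, since one long window can pass a mouse on its early cycles alone. Use six-minute bins, a 20 to 36 hour search and one significance threshold. Ask about their current search range, since a ceiling of 28 hours could turn long-period mice into arrhythmic ones. If the disagreement disappears, you only need a shared analysis.

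If their actograms really look worse, compare recording conditions next, starting with whether each site uses wheels or infrared sensors. Wheels strengthen some weak rhythms, but other mutants lose their running rhythm while staying weakly rhythmic under infrared. This varies between labs and may not apply to Clock, so if your assays differ, test littermates on each for four weeks of darkness before pooling. Stiff wheels or missed counts can also make a weak rhythm disappear, so check daily counts and match the equipment. Ask about light leaks and red light during checks too. After that comes genetic background, which strongly modifies this phenotype. An outcross is more plausible than drift in eighteen months, so request breeding records and run a strain SNP panel on a few mice per site if there is doubt. Age and chow come last, unless theirs is high fat, but both are easy to match.

Should the difference persist, send them eight to ten homozygotes plus wild types, keep littermates at home, and run them alongside their own mice at matched ages. That separates colony from site.

For the paper, report rhythm strength as a continuous measure alongside period, show each site's animals, and include site in the model. I would open the call with your matching wild types and shared long-period phenotype, then offer your files first.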